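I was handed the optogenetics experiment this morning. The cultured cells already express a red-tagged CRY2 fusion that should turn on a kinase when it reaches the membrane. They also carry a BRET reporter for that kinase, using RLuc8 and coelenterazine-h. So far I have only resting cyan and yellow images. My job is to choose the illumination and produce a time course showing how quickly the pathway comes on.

What will the light reach besides CRY2? My instinct is to use its absorption peak around 450 nm, but coelenterazine-h absorbs most strongly near 435 nm. A few seconds of light in that neighborhood can make RLuc8 dimmer for up to a couple of minutes. Excited substrate may be responsible, though that is unproven.

Could I count on the ratio to fix it? Only if both colors fell proportionally. The ratio gets multiplied by the surviving fraction of yellow over the surviving fraction of cyan. If I kept all my yellow and 92% of my cyan, I would see nearly 9% apparent activation, exactly when I was hoping for it.

So wavelength is my biggest decision. I'll use 490 nm for 100 ms, once, and check that the filter passes essentially nothing near 440 nm. That should still trigger CRY2 while sparing the reporter.

Before pulsing, I'll focus and select cells in the red channel, to avoid starting the pathway accidentally.

Then I need a dose for this microscope. I'll begin at about 55 µW/cm², which over 0.1 seconds is 5.5 µJ/cm², and settle on the least that dependably shifts the tag from cytoplasm to membrane. That gives me evidence of activation that owes nothing to BRET.

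I also need cells with the reporter and no CRY2, given substrate and the very same pulse. Their ratio should not budge. Simply leaving the lamp off would miss the problem.

I'll look at the two raw channels for a sharp cyan dip and rebound. Real transfer takes light from cyan too, however, so the CRY2-free cells get the final say.

If I end up forced to use 440 nm, I'll minimize exposure, time the control's recovery, and drop those frames. A weak, brief flash might be harmless. The evidence is narrow, so I'll recheck whenever I change cells, luciferase, substrate, or photoreceptor.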